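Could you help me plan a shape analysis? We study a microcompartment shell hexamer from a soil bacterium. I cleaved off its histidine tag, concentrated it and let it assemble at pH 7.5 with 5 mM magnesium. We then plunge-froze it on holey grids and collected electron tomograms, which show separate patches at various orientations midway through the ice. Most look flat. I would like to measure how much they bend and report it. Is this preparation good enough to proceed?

Yes, go ahead with the tomograms you have. Tag removal, magnesium and high loading are a concern when sheets are adsorbed on mica for AFM. There, direct adhesion can flatten them, so you would keep the histidine tag as a flexible tether in mildly acidic buffer. Your patches were frozen while suspended, away from any support and from the ice surfaces. Nothing was holding them flat, and a tether would serve no purpose.

1. Select separate patches without regard to their shape, excluding any that touch the support film or an air–water interface.
2. Trace the middle of each protein layer in three dimensions.
3. Fit both a plane and a spherical cap. Where the cap departs from the plane by more than your tracing uncertainty, report curvature as 1/R, with R the fitted radius.
4. Check that the answer does not depend on patch orientation, since the limited tilt range blurs some directions more than others.

If planes fit well, report that the untagged sheets are flat in this buffer, within your resolution.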